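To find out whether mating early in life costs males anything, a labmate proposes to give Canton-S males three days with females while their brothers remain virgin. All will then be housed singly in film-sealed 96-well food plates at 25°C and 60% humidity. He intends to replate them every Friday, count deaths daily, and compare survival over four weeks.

A week between plates is too long for Canton-S males. More of them die within four weeks on that routine than with fresh plates every 2–3 days, and moving to larger wells does not prevent it. Treating both groups alike is necessary, but the added deaths could still blur or distort a cost of mating. Frequent replacement improves survival even though the reason remains unknown. He should add Monday and Wednesday to his Friday changes, for mated and virgin males together.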